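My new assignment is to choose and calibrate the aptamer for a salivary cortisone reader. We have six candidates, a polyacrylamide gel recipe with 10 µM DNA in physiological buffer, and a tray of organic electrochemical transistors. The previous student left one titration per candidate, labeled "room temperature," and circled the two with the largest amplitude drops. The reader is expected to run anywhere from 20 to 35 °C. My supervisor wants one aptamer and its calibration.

I should rescreen all six at several controlled gel temperatures and give each a polarity at each temperature. The circled pair won under just one unrecorded condition. Temperature seems to shift the shapes an empty aptamer adopts, so binding might compact it when cool, extend it when warm, or the reverse, with a silent interval between. A flat trace could hide a good binder, and a downward calibration could point the wrong way on a hot day.

Cortisone's lack of charge is no reason to give up, whatever a Donnan estimate says for so dilute a gel. Reshaping the layer can change its capacitance, roughly permittivity times area divided by thickness.

First I will make three or more gels for each candidate, together with nonspecific DNA gels of equal loading in identical buffer. The stage will hold them at 18, 21, 25, 30, 35 and 37 °C. Once repeated blanks stop drifting at a setting, I will step cortisone upward, allowing 15 minutes per step, and record the amplitude ΔV between gate-on and gate-off.

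My response is the signed difference R = ΔV − ΔV₀, with a fresh blank for every temperature. Wherever it stands clear of the controls, I will fit R = Rmax·c/(KD + c) to free concentration c. That KD is apparent, as the gel may handicap some candidates more than others.

Next I will sample more finely wherever R disappears or crosses zero. The winner must respond strongly in one direction all the way from 20 to 35 °C. If none does, the reader gets a thermostat set well clear of the null.

To verify the result, I want transfer curves that shift consistently with the amplitudes, and non-faradaic impedance showing the capacitance change flipping when R flips. Calorimetry will reveal whether a silent candidate still binds. If ΔCp = dΔH/dT is close to zero, it probably refolds little, and I can compare circular dichroism spectra with and without ligand.

I cannot borrow crossover temperatures from elsewhere. The support is only a pair of cortisol aptamers on one platform, and mine may not cross at all.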